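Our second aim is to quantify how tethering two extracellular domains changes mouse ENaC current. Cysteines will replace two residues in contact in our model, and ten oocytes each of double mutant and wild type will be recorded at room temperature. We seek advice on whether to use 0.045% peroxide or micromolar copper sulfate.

This design labels any difference in treatment response as tethering. Yet a difference reports the sum of a reagent's actions, wanted or otherwise. BES, added to lake water to inhibit methane producers, can itself stimulate methane production and so understate their contribution. Here the hidden action would be on an untethered cysteine, absent from wild type, and any resulting inhibition would instead overstate the tether.

I recommend copper. A single free engineered cysteine can let peroxide suppress much of ENaC's current, and DTT does not bring it back. Copper at 1 µM for about 40 seconds can form the link without inhibiting controls. Evidence is limited to one pair, so the applicants should add both single mutants, confirm that they and wild type are unaffected, and check that the double mutant's change outlives washout and reverses with 10 mM DTT.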